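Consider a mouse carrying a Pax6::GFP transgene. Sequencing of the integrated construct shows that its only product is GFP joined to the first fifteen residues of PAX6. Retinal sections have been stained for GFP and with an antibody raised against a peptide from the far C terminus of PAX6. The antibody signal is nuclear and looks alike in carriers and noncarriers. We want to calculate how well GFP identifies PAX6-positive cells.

Begin with the sources of antibody signal in a cell:

S = aP + bR + B.

Here P is native protein, R is reporter, B is background, and a and b describe how well the antibody detects each protein.

When a reporter retains a native fragment that the antibody recognizes, b is positive. A green cell can then cross the staining threshold even when P is zero, so overlap becomes circular and an independent readout is needed.

In this mouse, the retained fragment comes from the N terminus, whereas the antibody targets the C terminus. The reporter lacks the epitope, so b is effectively zero, consistent with the unchanged nuclear staining. Therefore S = aP + B, and ordinary co-staining measures what we want.

Set thresholds from negative controls and score cells in single confocal planes, including dim nuclei. Let D be the number of double-positive cells. The fraction of green cells containing native protein is D/N(GFP+), and the fraction of native expressers captured is D/N(PAX6+). Report both per animal, since the first reveals ectopic labeling and the second reveals missed cells.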